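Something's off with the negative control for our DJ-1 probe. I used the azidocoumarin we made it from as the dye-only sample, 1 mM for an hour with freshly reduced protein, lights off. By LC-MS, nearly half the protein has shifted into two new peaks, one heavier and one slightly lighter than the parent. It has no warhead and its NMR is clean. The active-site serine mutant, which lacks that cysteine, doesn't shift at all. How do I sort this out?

Most likely the azide itself is reacting with Cys106, so your control does have a warhead. At millimolar concentration, aryl azides can react with thiols without light or copper, releasing nitrogen and leaving a sulfenamide (protein-S-NH-dye). DJ-1's cysteine is unusually reactive, and the unchanged mutant points to that site.

The exact shifts should tell you most. My best guess is the sulfenamide, at the dye's mass minus 28.01 Da (+230.27 for 3-azido-7-diethylaminocoumarin), and sulfur loss at -32.06 Da. Distinguish the latter from dehydroalanine at -34.08 Da. A gain of 32 Da would instead be the sulfinic acid, which DJ-1 forms readily, although that wouldn't explain the lighter peak. A trace reactive impurity is less likely, but 1% of 1 mM is 10 µM and could escape NMR.

Run DMSO alone, the corresponding aminocoumarin and HPLC-purified azide side by side, sampling at 10 and 60 minutes and desalting away any reductant beforehand. If only the azide shifts the protein, you have your cause. Confirm the site by peptide mapping without reductant, which can cleave the adduct.

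The origin of sulfur loss is uncertain, so soften the ion-source conditions. If the lighter peak falls as the adduct rises, it is probably a fragment, and the adduct alone understates modification. If the shift is nearer -34, test for dehydroalanine by adding mercaptoethanol at pH 8 to 9 and looking for a 78 Da gain.

For a better control, use the aminocoumarin, the probe with its warhead inactivated or, if you made it by click chemistry, the dye clicked to a simple alkyne. Match the probe's working concentration, and check the probe for leftover azide and its spectra for the same two peaks.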